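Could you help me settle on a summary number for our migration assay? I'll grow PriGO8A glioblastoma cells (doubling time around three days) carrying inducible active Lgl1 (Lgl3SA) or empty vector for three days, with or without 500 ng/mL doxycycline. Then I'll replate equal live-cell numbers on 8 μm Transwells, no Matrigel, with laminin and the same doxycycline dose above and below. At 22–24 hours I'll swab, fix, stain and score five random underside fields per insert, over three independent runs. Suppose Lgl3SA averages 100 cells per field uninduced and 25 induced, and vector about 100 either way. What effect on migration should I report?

Let's start with what Transwells were built around: leukocytes and, later, adherent cell lines that squeeze through pores before much division occurs. An underside count assumes that cells fit through, stay attached and change little in number. Our glioblastoma cells are adherent, have laminin on both faces, and cross well in the controls.

Could Lgl3SA simply leave us fewer cells to count? Replating equal live numbers resets any growth difference from the three-day induction. With a three-day doubling time, controls then grow only about 1.26-fold in 24 hours. Even complete arrest would therefore take us from 100 to roughly 80, far short of 25. We would need to lose roughly two thirds of the induced cells overnight to explain the rest, and nothing here suggests that in cells that were alive after three days of induction. Doxycycline itself could slow movement, but the unchanged vector counts argue against it.

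So we report about 75% less Transwell migration on Lgl3SA induction, or 25% of the uninduced level, with no change in vector cells. We calculate that ratio within each run and average the three. Even allowing for complete growth arrest, the reduction would be roughly 69%.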